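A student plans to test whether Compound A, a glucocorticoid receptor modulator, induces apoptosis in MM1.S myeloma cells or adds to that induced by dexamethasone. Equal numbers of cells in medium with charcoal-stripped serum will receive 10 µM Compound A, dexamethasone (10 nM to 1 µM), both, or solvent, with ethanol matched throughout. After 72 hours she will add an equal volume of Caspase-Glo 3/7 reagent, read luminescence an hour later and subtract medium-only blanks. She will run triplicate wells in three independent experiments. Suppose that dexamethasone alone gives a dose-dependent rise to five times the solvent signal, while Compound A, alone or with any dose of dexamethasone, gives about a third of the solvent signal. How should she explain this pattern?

At face value, Compound A protects the cells, lowering basal apoptosis and abolishing the response to dexamethasone. Competition at the glucocorticoid receptor could even supply a mechanism.

However, the assay measures the caspase activity left in the well at one moment, with no correction for cell number. Apoptotic cells eventually rupture, and their caspases lose activity over hours to a day or so. Cells killed on the first day could therefore give very little signal at 72 hours, while solvent wells keep growing and accumulate spontaneously dying cells. Early killing is quite plausible with 10 µM Compound A, which can form a reactive aziridine in solution.

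The pattern favours this explanation. Receptor antagonism should return the signal towards the solvent level, and high dexamethasone should tend to overcome it. With stripped serum, there is also little background steroid to antagonise. Luciferase inhibition alone would shrink every reading but preserve the dexamethasone dose response. A low signal that ignores dexamethasone is just what she would see if few cells remained to respond.

She should measure caspase activity at about 4, 8, 24 and 48 hours, alongside viable cell counts and annexin V with a viability dye, and use lower Compound A doses to test additivity. The likeliest explanation is that Compound A killed the cells early and she missed the peak, although these readings alone cannot establish that death or show that it was apoptotic.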